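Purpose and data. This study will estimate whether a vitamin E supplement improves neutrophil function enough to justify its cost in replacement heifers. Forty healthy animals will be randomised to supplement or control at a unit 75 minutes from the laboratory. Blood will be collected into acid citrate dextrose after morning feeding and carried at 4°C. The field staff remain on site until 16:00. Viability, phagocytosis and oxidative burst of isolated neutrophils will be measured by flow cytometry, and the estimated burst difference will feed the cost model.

Sample eligibility. The primary analysis will use only preparations whose isolation began within three hours of bleeding. Returning blood with the field staff would breach this limit. Chilled neutrophils lose viability in either citrate dextrose or EDTA, from roughly 90% early on to roughly 80% at six hours, and a third or more may be apoptotic by twelve. Burst also declines, so the cost model could end up valuing a difference in tolerance of storage. Statistical adjustment cannot recover fresh-cell function if every tube is old.

1. A courier will carry each batch. From 180 minutes we will subtract 75 for travel, 15 for packing, 10 for handover and 20 as a margin, leaving 60 minutes from the first draw to the last.
2. Batches will contain both treatments in alternating order, at a constant time after feeding. Each tube's delay will be recorded, because phagocytosis can vary within the permitted period.
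3. Before enrolment, paired tubes will be isolated immediately and at the longest planned delay. We will count the preparations reaching 80% viability and shorten the schedule if the delay adds failures. This is necessary because the limit derives from few animals in one laboratory.
4. Viability will be the number of neutrophils negative for annexin V and propidium iodide divided by all granulocyte-marker-positive neutrophils. Scatter gating will remove only debris. Dye exclusion alone will not be accepted, since it misses early apoptosis.
5. Assays will be run without glucose and with 7.2 mM glucose, which raises burst and might conceal impairment. The glucose-free condition will be primary.
6. Each outcome will be plotted against delay and modelled on treatment and batch, with the heifer as the unit. Late samples will be redrawn and reported by treatment.

The resulting burst difference and its confidence interval will then enter the cost model.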